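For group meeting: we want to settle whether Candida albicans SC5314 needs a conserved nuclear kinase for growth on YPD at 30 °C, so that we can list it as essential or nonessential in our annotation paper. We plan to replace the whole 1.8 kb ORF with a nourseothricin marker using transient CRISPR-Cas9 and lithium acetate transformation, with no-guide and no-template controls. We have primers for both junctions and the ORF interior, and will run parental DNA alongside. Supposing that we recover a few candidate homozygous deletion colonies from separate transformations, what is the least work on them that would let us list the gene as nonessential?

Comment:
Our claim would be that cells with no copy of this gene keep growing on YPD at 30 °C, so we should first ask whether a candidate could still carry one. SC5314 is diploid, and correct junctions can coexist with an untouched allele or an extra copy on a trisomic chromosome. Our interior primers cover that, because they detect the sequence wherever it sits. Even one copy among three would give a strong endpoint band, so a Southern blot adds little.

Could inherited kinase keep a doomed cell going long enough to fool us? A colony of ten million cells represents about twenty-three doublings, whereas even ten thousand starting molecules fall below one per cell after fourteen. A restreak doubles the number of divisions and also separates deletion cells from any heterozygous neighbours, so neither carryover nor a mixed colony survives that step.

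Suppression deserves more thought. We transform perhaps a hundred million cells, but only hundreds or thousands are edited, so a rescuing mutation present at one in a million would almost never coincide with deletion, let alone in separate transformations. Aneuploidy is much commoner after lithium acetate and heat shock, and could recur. What else is common enough to recur? The homologues of SC5314 differ, so one recombination event after cutting can make thousands of variants homozygous. If that helped cells tolerate the deletion, our plates would select it each time, and the colonies could look healthy and pass every PCR.

Whether this happens in practice is beyond calculation, and here we depend on what has been found experimentally. Every independent null of a gene can turn out to have chromosome-scale loss of heterozygosity. The evidence is thin and does not prove rescue, but matching clones may say little about whether the parent can survive the deletion.

We will restreak and PCR-check two or three independent candidates, then sequence them with the immediate parent and a control edit made the same way, comparing allele fractions and depth across the genome. If the nulls grow on YPD at 30 °C with parental heterozygosity and no other suspect change, we will list the gene as nonessential. If all have large homozygous tracts, especially ones the control lacks, its essentiality in SC5314 stays unresolved.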